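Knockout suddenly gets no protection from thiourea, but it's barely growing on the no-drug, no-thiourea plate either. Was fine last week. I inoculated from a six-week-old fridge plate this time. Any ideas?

The six-week-old plate is my best bet. Cells lose viability in the fridge, the survivors can have a long lag, and knockouts often cope worse than the wild type. With the untreated control barely growing, you can't read anything into the missing protection, so I'd set this run aside and go back to the freezer.

1. Streak the knockout and its parent from frozen stocks onto fresh agar, using the usual selection for the knockout. Streak from the old plate alongside for comparison.

2. Start overnight cultures from two or three typical colonies of each. Avoid unusually large ones, which may carry suppressors.

3. Dilute about 1:100, grow to your usual OD, and match the densities before plating. Note whether the knockout takes longer than normal to get there.

4. Repeat with no addition, thiourea alone, drug alone and both together, using freshly made thiourea. Judge protection only if the untreated knockout looks as it did last week, and express survival relative to the matching no-drug plate.

The streaks should point to the cause within a day or two. If the freezer stock grows normally and the old material doesn't, bin the old plate. Do the same if both recover, since a sluggish inoculum can be fine after one fresh passage.

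If the fresh knockout still struggles on your assay plates, suspect the medium next, particularly if it is a new batch or the parent also looks weak. Check for a missed supplement or drug in the control plates, and compare with a batch that is known to work. Mutants with poor oxidative stress defences can also be hurt by the peroxide that forms in agar left in the light, so pour fresh plates and keep them dark. If it grows badly even on good medium, go to an earlier frozen stock and confirm the deletion by PCR.

For future runs, restreak from the freezer weekly so that both strains always start at the same age.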